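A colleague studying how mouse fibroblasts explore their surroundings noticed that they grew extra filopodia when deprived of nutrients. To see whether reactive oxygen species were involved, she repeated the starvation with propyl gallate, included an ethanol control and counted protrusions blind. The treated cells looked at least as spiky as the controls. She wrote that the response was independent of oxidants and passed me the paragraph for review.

Filopodia counts under an antioxidant reflect what the reagent makes as well as what it removes. In starved U2OS cells, 20 µM propyl gallate pushes counts upward, most likely because it imitates superoxide dismutase and generates more extracellular H₂O₂, the signal itself. Her fibroblasts could therefore depend on oxidants and still look as they did. The evidence comes from a single human line, so she needs to check directly.

I recommended first titrating H₂O₂ on fed fibroblasts, starting around 0.2 mM for two hours, to seek a nontoxic dose that induces filopodia. She should confirm that catalase, initially 60 µg/mL, blocks that effect.

The decisive step is then to starve cells with and without catalase. Each independent repeat's means give the fraction inhibited: (starved − starved with catalase) / (starved − fed). She should also test propyl gallate in fed cells and see whether catalase removes any increase it causes in starved ones.

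Inhibition by catalase together with induction by peroxide would reverse her conclusion. Even an ineffective catalase treatment would leave intracellular oxidants untested.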